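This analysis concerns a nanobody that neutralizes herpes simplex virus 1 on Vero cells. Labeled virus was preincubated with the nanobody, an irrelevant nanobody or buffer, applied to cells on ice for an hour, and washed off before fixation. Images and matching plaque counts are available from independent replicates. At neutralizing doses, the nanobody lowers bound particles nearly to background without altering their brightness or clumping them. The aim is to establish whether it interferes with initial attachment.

The standard analysis compares particles bound on ice, which can overlook an effect on firmer attachment at 37°C. That weakness matters when unchanged cold binding is used to argue that an inhibitor acts only later. Here, cold binding itself is almost abolished, so the standard reading holds and this question needs no warm arm.

We will subtract background, divide treated particles per cell by the irrelevant-nanobody value within each replicate, and report the ratio with its confidence interval. We will describe the effect as impaired initial attachment, leaving any additional later effects open.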